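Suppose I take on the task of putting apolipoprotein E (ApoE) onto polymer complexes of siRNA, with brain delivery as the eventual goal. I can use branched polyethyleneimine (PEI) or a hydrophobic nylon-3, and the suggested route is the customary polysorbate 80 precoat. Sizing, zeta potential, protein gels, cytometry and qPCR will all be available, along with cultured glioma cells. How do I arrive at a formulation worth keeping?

My biggest decision is to omit the precoat. It suits solid nanoparticles, but on either of these polyplexes, 0.1% polysorbate 80 followed by ApoE wipes out uptake in serum-free glioma cells. Bench measurements would steer me wrongly. Both polymers show more ApoE with the precoat, and PEI keeps almost its usual size and charge, although nylon-3 particles grow and become less uniform.

The surfactant is the cause, because it stops PEI uptake even without the protein. How it does so is unknown. I can't rely on lowering the concentration, either, since that destabilizes PEI complexes in buffer.

Here is my order of work.

1. I'll combine polymer and siRNA in 10 mM HEPES, pH 7.2, and wait 30 minutes. The ratio of protonatable amines to phosphates will be 7 for 25 kDa PEI and 5 for nylon-3.
2. I'll set aside an uncoated portion, bring the rest to 12.5 µg/mL ApoE, and leave it for one hour at room temperature.
3. I'll dose a 24-well plate with 50 pmol of labelled siRNA per well for 24 hours without serum, using coated complexes, uncoated complexes or free siRNA. Any surfactant we try must appear with and without ApoE.
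4. I'll quench with trypan blue before cytometry, because nylon-3 complexes stuck outside cells exaggerate uptake.
5. I'll measure target mRNA against scrambled siRNA.

I expect ApoE to add about 15% to PEI uptake, with no clear silencing either way. Nylon-3 should gain about 70% in uptake. It removes roughly a third of the target mRNA on its own, and the extra knockdown from ApoE is less certain. I won't promise brain targeting, since directly coating nylon-3 doesn't improve mouse brain delivery an hour after intravenous injection.

I'll lead with surfactant-free nylon-3 and retain ApoE only if it silences better than the uncoated version.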